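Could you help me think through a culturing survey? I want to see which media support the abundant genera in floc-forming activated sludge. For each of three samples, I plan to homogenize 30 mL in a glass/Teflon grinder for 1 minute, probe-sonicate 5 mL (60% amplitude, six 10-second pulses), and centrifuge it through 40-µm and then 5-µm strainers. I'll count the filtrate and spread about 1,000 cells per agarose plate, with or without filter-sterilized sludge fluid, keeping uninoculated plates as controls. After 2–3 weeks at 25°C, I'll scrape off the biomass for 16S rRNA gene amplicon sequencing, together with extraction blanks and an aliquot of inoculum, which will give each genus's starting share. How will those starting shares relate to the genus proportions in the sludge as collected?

Flocs contain loosely attached cells, tough microcolonies and long filaments. Grinding and sonication free these unequally and rupture some fragile cells, and a 5-µm strainer then removes whatever remains clumped or filamentous.

Your starting shares will therefore differ from the sludge's, possibly severalfold for some genera. Filaments such as Candidatus Microthrix and tight microcolony formers such as Nitrospira will probably be depleted, while easily released cells will be enriched. An abundant genus could then be missing from the plates because it was barely inoculated, since at 0.1% it averages one cell per plate.

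The inoculum remains the right baseline for comparing media, but also sequence untreated sludge from each sample to identify the abundant genera and measure their losses.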